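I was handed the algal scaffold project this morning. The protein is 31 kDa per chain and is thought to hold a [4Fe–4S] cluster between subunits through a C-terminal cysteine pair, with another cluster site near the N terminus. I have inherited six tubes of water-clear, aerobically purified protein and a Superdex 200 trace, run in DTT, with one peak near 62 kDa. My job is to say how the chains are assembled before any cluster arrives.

I am tempted to write "dimer," but what do I actually know? The lack of color argues against a cluster, and DTT argues against disulfides. Neither tells me that the cysteines are empty. Zinc from the culture or buffers could be tying every chain to a partner, and I would see this same trace.

So I need metal-free protein above all. One tube goes into 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0, overnight at room temperature. I would not trust an unchanged peak after a quick EDTA wash. Tomorrow I will run it beside an untreated tube, with the same calibrated column, loading concentration and degassed reducing buffer. Movement toward 31 kDa would point to a metal.

Next I need to know where that metal sits. I will change the C-terminal pair to alanines, check the fold by CD, and see whether that protein is monomeric regardless of chelator. A separate construct lacking the N-terminal site will tell me whether the pair is enough.

Then I must show that the cluster itself joins the chains. With the chelator removed, the monomer gets a night in the glovebox with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, followed by desalting. I will look for colored dimer, probably some unloaded colorless monomer, and no dimer from the alanine mutant.

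Iron and acid-labile sulfide assays must follow immediately, because the bridge may decay in hours even in the box. Provided only dimer is loaded, I divide bulk iron per two chains by 4f, with f the share of protein in dimers, then subtract N-terminal clusters to get bridging occupancy.

If everything agrees, I will report an apo monomer in vitro. If the dimer outlasts mutation and confirmed stripping, its interface is probably real. Precedent is slim and the metal is a guess, so I will send samples from before and after chelation for ICP-MS.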